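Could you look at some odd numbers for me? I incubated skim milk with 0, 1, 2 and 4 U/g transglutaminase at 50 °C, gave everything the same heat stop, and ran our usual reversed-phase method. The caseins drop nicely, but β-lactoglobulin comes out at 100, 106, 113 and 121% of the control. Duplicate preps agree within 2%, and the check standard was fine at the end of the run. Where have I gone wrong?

Your incubation is probably fine. Most likely, cross-linked casein is eluting under β-lactoglobulin and being counted with it, which duplicates and a clean standard wouldn't reveal. The enzyme can also modify whey proteins, so the rise may hide a real loss.

1. Overlay the chromatograms and look for a hump or shoulder growing with dose. Confirm you're using absolute areas, since area percent rises as casein disappears.
2. Precipitate the control and 4 U/g milks at pH 4.6, before adding denaturant, and run the supernatants. If the rise vanishes, that supports co-elution. This measures only the β-lactoglobulin left soluble by your heat stop.
3. If it persists, inject enzyme alone at the top dose, and check for soluble casein polymers by reducing SDS-PAGE.

For total unreacted β-lactoglobulin, run all four milks on a reducing gel and use calibrated densitometry. A shallower gradient may help, but could just move the overlap, so check it against the gel even if you get 100%. Recheck the casein baselines too, since their loss may be understated.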